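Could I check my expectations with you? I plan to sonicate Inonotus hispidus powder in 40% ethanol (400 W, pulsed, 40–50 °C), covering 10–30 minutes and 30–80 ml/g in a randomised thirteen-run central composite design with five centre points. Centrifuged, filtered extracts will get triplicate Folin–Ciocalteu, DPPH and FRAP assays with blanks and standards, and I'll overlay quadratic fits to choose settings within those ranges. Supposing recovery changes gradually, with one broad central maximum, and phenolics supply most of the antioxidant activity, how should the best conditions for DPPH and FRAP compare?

Thirteen runs with five at the centre means only nine distinct settings, and each quadratic needs six coefficients. So I would first ask whether the surfaces could follow noise or force the wrong shape, putting the optima in the wrong places. That leaves seven residual degrees of freedom, four for pure error and three for lack of fit, which is the normal allowance for two factors. A quadratic would struggle with a sharp threshold or several peaks, or if you extrapolated from it. You are supposing one broad, smooth maximum and staying inside the ranges, which is just where it works well. Noise can move the fitted peak a little, but on a broad top that costs very little recovery. The design is adequate for this.

That leaves the chemistry. Folin–Ciocalteu and FRAP both measure reducing capacity, and DPPH responds to electron or hydrogen donation, so all three largely report on the same compounds here, including hispidin and related polyphenols. Individual phenolics respond differently in each assay, but with solvent composition and temperature range fixed, time and liquid-to-solid ratio should mainly change how much you recover, with less effect on the mixture. Expressed per gram of dry powder, with dilutions accounted for and readings in the linear range, the three responses should rise and fall together.

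I would therefore expect the best conditions for DPPH and FRAP to be nearly the same, and close to those for total phenolics. With a central maximum, that means roughly 20 minutes and 55 ml/g, with the fits supplying the actual values. The two predicted peaks may differ by a few minutes or a few ml/g, but their near-optimal regions should overlap generously. Pick one setting within that overlap, and it should give close to the maximum for all three measurements.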